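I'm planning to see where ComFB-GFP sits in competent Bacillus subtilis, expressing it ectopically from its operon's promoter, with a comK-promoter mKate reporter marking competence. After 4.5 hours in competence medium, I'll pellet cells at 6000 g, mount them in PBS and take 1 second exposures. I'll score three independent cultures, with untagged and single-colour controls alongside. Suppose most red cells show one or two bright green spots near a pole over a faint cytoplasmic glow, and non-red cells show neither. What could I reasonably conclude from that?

One thing to consider with this fusion is whether proteases release GFP, leaving you to image the tag alone. Free GFP spreads through the Bacillus cytoplasm, so cleavage could contribute to your faint glow, but it would not readily make one or two bright polar spots. To mislead you about those, the released tag would need a localisation of its own. Cleavage is more likely to reduce the contrast, and an anti-GFP blot would matter mainly if you wanted to interpret the diffuse pool.

A more relevant alternative is aggregation, because misfolded protein also collects near poles. That usually becomes a serious problem with strong overexpression or a self-associating tag. Using the operon's own promoter should keep levels reasonably near normal, although an ectopic copy adds some dosage if the native gene remains. Polar accumulation also fits the known position of the DNA uptake machinery. I would regard aggregation as the less likely explanation, especially with a monomeric GFP.

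Pelleting and mounting in PBS could disturb energy-dependent localisation if the cells sat for long, but a brief spin and prompt imaging are unlikely to create this pattern. Your one second exposure would blur fast-moving molecules into the glow, so the spots represent relatively stationary assemblies. Your untagged and single-colour controls already deal with autofluorescence and bleed-through.

You can reasonably conclude that ComFB-GFP is produced preferentially in competent cells and concentrates in one or two foci near their poles. The dark non-red cells are expected from a ComK-dependent promoter, so they show competence-specific expression without telling you whether localisation itself needs other competence proteins. The pattern is consistent with association with the uptake apparatus, but claiming that would require colocalisation with a marker such as ComGA, or loss of the foci in an appropriate mutant.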